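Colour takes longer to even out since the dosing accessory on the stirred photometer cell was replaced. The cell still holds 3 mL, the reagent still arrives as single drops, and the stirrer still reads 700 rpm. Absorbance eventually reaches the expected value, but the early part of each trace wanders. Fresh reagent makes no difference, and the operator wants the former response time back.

Check whether the new outlet sits closer to the liquid. Losing a few centimetres of fall can make mixing some five to eight times slower, and even doubling the rpm may not recover that.

Secure the outlet at three heights above the surface and try three speeds at each, timing 95% colour uniformity on at least four videos per setting. Avoid testing only with gentle stirring, which can hide the benefit. The effect's size is uncertain in photometer cells, so choose from your own repeats and record both settings.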